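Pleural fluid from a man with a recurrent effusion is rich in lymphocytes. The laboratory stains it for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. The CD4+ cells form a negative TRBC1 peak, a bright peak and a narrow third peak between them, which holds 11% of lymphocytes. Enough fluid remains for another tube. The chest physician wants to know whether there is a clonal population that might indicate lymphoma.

These signals originate when a developing T cell rearranges its receptor β gene and commits to one of two constant regions, TRBC1 or TRBC2. Its descendants inherit that choice. Mixed populations therefore contain both isoforms, while a clone carries one.

An antibody to TRBC1 measures only half of this system. We infer the other half by assuming that bright means TRBC1 and negative means TRBC2. A middle peak breaks that inference. It could contain cells with little TRBC1, a TRBC2 clone, or benign cells showing a common staining artefact. One intensity cannot distinguish these possibilities. Gating the peak and pointing to its narrowness adds nothing, because the gate itself selects similar intensities.

The present report must therefore say that a TRBC1-dim subset comprises 11% of lymphocytes, may be artefactual and is indeterminate for clonality. The way to resolve it follows from what is missing.

1. Selection must be independent of the answer. Remove γδ cells and define the suspect population using markers such as CD3, CD4, CD5 and CD7.
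2. Both alternatives must be measured. Stain the remaining cells for TRBC1 and TRBC2 together, acquire at least 200 gated events, and plot one against the other.
3. The stain must discriminate. Confirm that background T cells form two distinct groups.
4. Skew must be quantified. Let R equal TRBC2-positive events divided by TRBC1-positive events. Requiring over 85% of one isoform gives R above 85/15, about 5.7, or below 15/85, about 0.18.
5. The receptor must be detectable. If surface CD3 or TRBC remains weak or absent, stain the cytoplasm. Report absence of both isoforms as aberrant loss.

The evidence behind these cutoffs is limited, so verify them on local benign fluids. If TRBC2 is unavailable, use Vβ analysis or TCR gene rearrangement testing when clinically warranted. The artefact's mechanism is unsettled and a dim subset may still contain a clone, so the middle peak cannot justify an all-clear either.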